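The logrank test is meant to tell whether two groups survive differently. In nematodes at 25°C, however, diet mainly changes early deaths, and the survival curves later meet or cross. Counting the whole lifespan evenly can bury a real benefit.

A plant disease score has a similar weakness. A resistance gene may greatly reduce yellowing while leaves curl as before, so one grade covering both symptoms understates protection. In each case, a strong change is merged with something that stays put or runs against it.

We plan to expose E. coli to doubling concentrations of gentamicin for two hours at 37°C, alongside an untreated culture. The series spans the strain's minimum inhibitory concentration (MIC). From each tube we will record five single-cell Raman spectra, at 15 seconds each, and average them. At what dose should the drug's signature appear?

Each average merges cells, as those summaries merge ages or symptoms. Near the MIC, some cells stay unchanged, like the curling. Others gain nucleic-acid intensity and lose protein intensity, while a third group does the reverse, subtracting as late deaths can. The mean may therefore show little until higher doses, making the strain seem too resistant.

Unlike symptoms, these groups cannot be sorted beforehand, and no linear boundary separates both extremes from the middle. Use this procedure instead.

1. Subtract the same-strain, same-day control mean from every background-corrected, normalised spectrum, including the controls.
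2. Train a radial-kernel support vector machine on susceptible cells, labelling untreated ones "no effect" and those at inhibitory doses "effect".
3. Classify each new cell and take a majority vote per tube.
4. Estimate the MIC from where the vote flips, expecting unstable votes just below it.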